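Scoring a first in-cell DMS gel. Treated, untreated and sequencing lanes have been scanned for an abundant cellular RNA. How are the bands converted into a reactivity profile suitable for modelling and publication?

Integrate each band, subtract background and normalise, working from an unsaturated scan.

- Fit the peaks in SAFA, or use ImageJ for well-separated bands.
- Assign positions, remembering that DMS stops run one nucleotide shorter than the matching dideoxy band.
- Divide each band by its lane's total signal, including full-length product, then subtract untreated from treated. Set negatives to zero.
- Mask unresolved bands and strong untreated stops as missing.
- Set aside the top 2% of A and C values and divide everything by the mean of the next 8%.

Supply the profile to RNAstructure as DMS restraints, with G, U and missing values entered as -999. For publication, show the gel and the mean and standard deviation of three biological replicates, and colour the structure by reactivity. Show reproducible G and U bands separately. Reactive Us may be pseudouridines, but that link is uncertain, so check known sites or map with the carbodiimide CMCT before interpreting them.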